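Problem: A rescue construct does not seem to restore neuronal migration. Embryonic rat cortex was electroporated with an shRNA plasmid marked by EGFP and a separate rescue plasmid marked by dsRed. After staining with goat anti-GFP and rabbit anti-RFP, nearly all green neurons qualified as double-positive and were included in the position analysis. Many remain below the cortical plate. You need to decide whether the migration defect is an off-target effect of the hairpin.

Possible cause: Your rescued group may contain neurons that never expressed the rescue plasmid. Certain rabbit anti-RFP antibodies also label EGFP, so knockdown-only cells can pass as double-positive and make a working rescue look weak. Expecting high overlap from co-electroporation is no safeguard, because the artifact produces it too.

Check: Take sections from brains given only the EGFP hairpin plasmid, plus a dsRed-only sample. Apply every antibody and keep the original imaging settings. Examine dim and bright green neurons. If they are red, repeat without the anti-RFP primary. Loss of signal implicates that antibody, while remaining signal points to the secondaries, bleed-through or autofluorescence. Run this test before discarding anything, since many anti-RFP antibodies are specific and the evidence comes from just one, in culture.

Remedy: Replace an offending antibody, repeat the controls and set thresholds from them. Then reclassify the neurons and measure their positions again. Correcting the overall overlap percentage cannot tell you which neurons received the rescue. Judge the hairpin only after analyzing verified double-positive cells.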